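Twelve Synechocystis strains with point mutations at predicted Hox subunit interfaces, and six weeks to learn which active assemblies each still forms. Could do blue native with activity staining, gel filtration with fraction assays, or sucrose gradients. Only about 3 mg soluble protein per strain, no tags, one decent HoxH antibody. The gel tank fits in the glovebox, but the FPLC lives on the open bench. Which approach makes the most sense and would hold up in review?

Go with blue native and activity staining in the glovebox. Even at the 200 to 400 µg per lane that scarce Hox calls for, you can afford replicates, whereas gel filtration dilutes samples in air and sucrose gradients resolve poorly.

Spend a week optimising on wild type, switching to clear native if Coomassie disrupts the complex. Then run three independent cultures per strain, staining with benzyl viologen and tetrazolium in a sealed vessel flushed with 100% hydrogen at a vented station. A glovebox's few percent hydrogen can hide even a major active form, which you could mistake for an assembly defect. Blot duplicate lanes for HoxH to reveal inactive assemblies.

Reviewers will want wild type on every gel, hox deletion and no-hydrogen controls, and an SDS blot for HoxH abundance. Viologen activity needs only HoxYH, so identify key bands by MS and assay NAD(P)H-linked activity in extracts. Save gel filtration for confirming your two or three most informative mutants by blot.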